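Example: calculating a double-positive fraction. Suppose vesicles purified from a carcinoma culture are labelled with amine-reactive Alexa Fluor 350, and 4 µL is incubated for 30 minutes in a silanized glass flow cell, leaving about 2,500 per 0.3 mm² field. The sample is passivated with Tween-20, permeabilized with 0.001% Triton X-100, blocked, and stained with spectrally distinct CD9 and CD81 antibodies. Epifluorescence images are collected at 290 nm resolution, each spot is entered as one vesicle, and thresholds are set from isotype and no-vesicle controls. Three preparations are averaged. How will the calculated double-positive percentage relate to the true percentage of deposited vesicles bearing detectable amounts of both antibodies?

Vesicles are mostly smaller than the 290 nm resolution, so a CD9-only vesicle beside a CD81-only vesicle could appear as one double-positive spot. How often depends on crowding. Here, 2,500 vesicles occupy 300,000 µm², or about 0.008 per µm². A circle of radius 0.29 µm covers 0.26 µm², so with random deposition roughly 0.2% of vesicles have an unresolved neighbour. Even doubling that radius gives less than 1%, and only some of those pairs would combine the two single-positive types. That is well below ordinary variation between preparations. The calculated percentage will therefore closely match the true percentage of deposited vesicles bearing detectable amounts of both antibodies.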